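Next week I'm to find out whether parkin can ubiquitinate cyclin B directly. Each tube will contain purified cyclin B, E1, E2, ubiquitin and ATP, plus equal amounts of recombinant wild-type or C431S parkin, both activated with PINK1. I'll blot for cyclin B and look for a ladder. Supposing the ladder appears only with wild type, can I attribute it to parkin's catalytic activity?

I should use C431S as planned and read a ladder confined to wild type as ubiquitination requiring parkin's catalytic cysteine. The mutant causes ambiguity in cells where it also weakens repression of the target gene, allowing protein to recover through increased mRNA. My tubes hold purified proteins, with no transcription, and the amount of cyclin B is whatever I pipette in. The comparison therefore answers exactly what I'm being asked. I'll set up the paired reactions, stop them together and run them on one gel.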